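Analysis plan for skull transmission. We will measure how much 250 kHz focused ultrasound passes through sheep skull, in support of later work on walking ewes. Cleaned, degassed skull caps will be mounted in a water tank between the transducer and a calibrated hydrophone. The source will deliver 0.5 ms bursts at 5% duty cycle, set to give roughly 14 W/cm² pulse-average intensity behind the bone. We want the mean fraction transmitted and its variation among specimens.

The exposure will stay as specified for every specimen. This intensity and pulsing cause head shaking or sudden movement in most awake ewes, which is why live animals are given short trial sonications and individually reduced doses. Here the beam crosses excised bone in water. No animal is exposed, so there is no behavior to titrate against and no reason to reduce the output on that account.

We will first scan the focal region in water alone to obtain the spatial-peak pulse-average intensity. We will then insert each skull cap, keep the drive settings unchanged, and scan again to locate the peak, since bone can displace it. Transmission will be the peak intensity with bone divided by the peak intensity without it. If calculated from pressure amplitudes, the ratio will be squared.

Repeated placements will be averaged within each specimen, and the specimen will be the unit of analysis. We will report the mean and standard deviation alongside the working factor of 0.256 for sheep skull at this frequency. All measurements will proceed at the planned output.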